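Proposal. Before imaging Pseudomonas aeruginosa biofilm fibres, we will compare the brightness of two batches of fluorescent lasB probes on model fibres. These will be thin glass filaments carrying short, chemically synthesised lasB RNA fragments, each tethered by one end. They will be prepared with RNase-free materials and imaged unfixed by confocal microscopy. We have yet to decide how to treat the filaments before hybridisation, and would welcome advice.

Review. RNA decay would be most readers' concern, but your RNase-free preparation deals with that. I paused instead over probing a target attached to a fibre, since whatever holds a molecule can also conceal it. In real biofilms, extracellular DNA complexed with lasB mRNA keeps probes off, and a partial DNase I digestion is needed to obtain signal.

That obstruction depends on DNA already bound to the RNA. Your filaments are glass and your RNA is chemically made, so there isn't even leftover template for the enzyme to remove. Simply equilibrate the filaments, hybridise overnight at 37°C, wash, and image both batches at the same settings.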